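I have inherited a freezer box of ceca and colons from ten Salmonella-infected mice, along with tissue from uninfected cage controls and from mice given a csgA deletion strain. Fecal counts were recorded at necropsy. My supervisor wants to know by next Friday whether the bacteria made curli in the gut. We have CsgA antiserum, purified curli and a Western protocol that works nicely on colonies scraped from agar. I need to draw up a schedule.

A CsgA band arises only when subunits come free of the amyloid fiber and travel into the gel. Our colony protocol frees them with one formic acid treatment. In gut tissue, that can leave practically all the curli in the well, so I could call a positive mouse negative. I must book a little over three days for three full rounds, and I must blot the wells.

1. I will grind cecum and colon under liquid nitrogen, expecting the cecum to give more signal.
2. I will boil 50 mg of each powder in 500 µL of SDS sample buffer for 10 minutes, spin at 25,000 × g for 5 minutes, and wash the pellet twice with 500 µL of water.
3. In the fume hood, I will disperse it in 500 µL of 90% formic acid. The whole suspension then gets 1 hour at −80°C and 24 hours in an acid-compatible lyophilizer.
4. I will do step 3 twice more, using fresh acid.
5. I will take up the residue in 50 µL of 1× SDS sample buffer, spin at 25,000 × g for 2 minutes, and immediately load 20 µL of unboiled supernatant on a 5% stacking, 12% resolving gel beside acid-treated purified curli.
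6. I will transfer with the stacking gel and wells attached, then probe for CsgA.

I am looking for monomer at 15–17 kDa and dimer at about double that. If only the well lights up, that material needs more rounds before I score it. Both sets of control mice get identical handling, which tells me whether well signal is specific.

A good standard cannot vouch for the tissue, since purified fibers may come apart more easily. Three rounds rests on limited evidence, so I will also run equal aliquots after zero, one and three, watching for signal to leave the well. Blank lanes from mice with low fecal counts will remain inconclusive.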